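Is a sample still the same after a routine change of temperature? Certain virophages, small viruses that depend on giant ones, reportedly stop being infectious when frozen as free particles. Nobody knows why, but a carefully stored stock may be useless.

Plasma heated for artificial mosquito meals still gets eaten. However, it no longer prompts the rise in transcripts from the insect's resident bacterium, Wolbachia, that unheated plasma does. In both cases the bulk survives while a sensitive property disappears.

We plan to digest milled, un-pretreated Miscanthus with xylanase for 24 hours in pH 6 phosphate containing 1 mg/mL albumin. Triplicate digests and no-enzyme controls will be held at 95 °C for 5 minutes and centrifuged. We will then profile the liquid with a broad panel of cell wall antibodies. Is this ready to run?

Here too, treated material will be read as though it were native, although its least tolerant parts may be gone. The mechanisms need not match for the pattern to hold.

| Material | Routine step | What is lost |
|---|---|---|
| Virophage stock | Freezing | Infectivity |
| Blood meal | Heating | Bacterial response |
| Grass digest | Heat stop | Some glycan signals |

The profile would understate what the grass releases, and equally heated controls would give no warning. This heat stop can substantially reduce soluble arabinogalactan and rhamnogalacturonan-I signals, probably as their attached proteins precipitate.

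Revise the plan. Unlike the virophages, these samples belong in the freezer. Chill for 5 minutes, spin cold at 4,000 × g for 15 minutes, filter at 0.2 µm and snap-freeze. Heat one extra set of controls, and accept heating only for antibody groups that match the unheated set within replicate variation.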